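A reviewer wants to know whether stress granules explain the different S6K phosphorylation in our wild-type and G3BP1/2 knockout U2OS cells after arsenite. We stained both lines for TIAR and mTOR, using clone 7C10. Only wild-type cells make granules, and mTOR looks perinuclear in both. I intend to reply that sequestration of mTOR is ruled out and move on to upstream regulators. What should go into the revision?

Hold that reply, because 7C10 could give those images even with mTOR in the granules. It displays the lysosomal fraction, and the granule fraction takes a different antibody, such as Santa Cruz sc-1549-R.

Seed duplicate coverslips of both lines, with and without arsenite, to keep these two rabbit antibodies apart. Combine sc-1549-R with TIAR and 7C10 with LAMP1, then quantify each against local cytoplasm. The distinction rests on qualitative evidence, so include mTOR knockdown in U2OS. Specific granule staining would keep sequestration in play, though it would not prove that it explains S6K phosphorylation.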